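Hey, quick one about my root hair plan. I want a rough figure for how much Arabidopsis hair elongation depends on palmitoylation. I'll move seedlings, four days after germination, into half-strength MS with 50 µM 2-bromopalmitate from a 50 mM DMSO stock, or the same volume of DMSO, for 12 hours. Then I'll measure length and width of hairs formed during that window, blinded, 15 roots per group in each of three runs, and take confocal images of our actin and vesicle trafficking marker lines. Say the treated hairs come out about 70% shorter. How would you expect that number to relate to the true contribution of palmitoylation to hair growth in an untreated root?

The vehicle comparison cancels the transfer, the medium and the 0.1% DMSO. For the remaining difference to measure palmitoylation, however, the inhibitor must do little else. 2-Bromopalmitate is a reactive fatty acid analogue that, along with its CoA ester, inhibits lipid metabolic enzymes and modifies many proteins besides the acyltransferases. Only the treated roots bear that burden. Root hairs need a continuous supply of new membrane and readily stop growing under mild stress, so 50 µM for 12 hours could produce a substantial part of the shortening without killing any cells.

The markers cannot separate these causes, because disordered actin, lost tip vesicles and wider hairs can follow either reduced palmitoylation or general disruption of tip growth.

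There is also an error in the opposite direction. Inhibition may be incomplete, and proteins acylated before transfer can keep working. For this to rescue the estimate, the growth they preserve would have to match the growth lost through other targets, and nothing makes those quantities equal. With a high dose, a long exposure and only 30% of control length remaining, the off-target error is probably the larger, although residual acylation means that 70% is not a strict upper bound.

The 70% therefore most likely overstates the loss attributable to palmitoylation, by an amount this design cannot determine. A real requirement is expected, since the acyltransferase TIP1 is needed for normal hairs, but the result should be reported as 70% shortening by 2-bromopalmitate. To get closer, use lower doses and shorter exposures, follow elongation rate and cytoplasmic streaming, and check by an acyl-exchange assay whether growth falls alongside S-acylation. A palmitate control tests fatty acid loading, though not the analogue's reactivity, while tip1 mutants and a complemented line give a drug-independent estimate for that one enzyme.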